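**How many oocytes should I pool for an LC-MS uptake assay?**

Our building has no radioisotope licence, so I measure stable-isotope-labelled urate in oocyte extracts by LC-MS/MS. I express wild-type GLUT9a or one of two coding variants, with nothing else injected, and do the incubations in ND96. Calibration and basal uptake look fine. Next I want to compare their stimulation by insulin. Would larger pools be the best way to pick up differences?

Change the incubation medium before enlarging the pools. You are using the frog cell's endogenous insulin receptor, and the 2 mM potassium in ND96 can reduce a severalfold effect to almost nothing. It can even change which construct seems most responsive. That happens in the living oocyte, so a mass spectrometer inherits the problem just as a scintillation counter does.

1. Prepare an isotonic solution of 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Avoid KOH when adjusting pH or dissolving urate.
2. Keep ND96 for expression. On assay day, wash into the new solution and use it for hormone exposure and uptake alike.
3. Try insulin from 50 nM to 1 μM for 30 minutes, followed by an hour with labelled urate at 25°C. Shorten the uptake if stimulated accumulation stops being linear. Wash and extract as you do now.
4. Repeat the layout in ND96 on the same day. Each solution needs its own hormone-free and water-injected pools.
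5. Subtract the matching background, then give both the ratio (treated/untreated) and the gain (treated − untreated) per oocyte, stating the solution. Taking potassium away may raise one variant's baseline more than another's, shrinking its ratio even when insulin adds just as much transport.
6. Blot spare oocytes for phospho-Akt and phospho-ERK before calling a variant unresponsive. Expect 50 μM LY294002 to block nearly all stimulation, and test it alone because it also lowers basal uptake. Genistein is a less useful check.
7. Add OAT10 as a positive control and OAT4 as a negative one, each preloaded with its counter-anion.

These conditions are unphysiological, so don't read the numbers as effects in human carriers. Enhanced signaling is the proposed explanation, but voltage changes and direct potassium effects on the transporter remain possible. Measuring phospho-Akt and membrane potential in both solutions would help distinguish them.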